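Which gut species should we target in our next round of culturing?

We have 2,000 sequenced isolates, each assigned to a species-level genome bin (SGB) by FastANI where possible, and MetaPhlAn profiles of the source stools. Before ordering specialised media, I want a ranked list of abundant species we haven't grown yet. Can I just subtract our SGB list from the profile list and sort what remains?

That could send you hunting for species already in your freezer. MetaPhlAn uses markers and can call an entire FastANI bin something else, even with matching databases.

First simulate reads, at tenfold coverage and your stool read length, from several random isolates in every bin and from each unassigned genome. Profile each separately with your original MetaPhlAn version, database and settings. Rename bins that consistently return another SGB, and resolve mixed bins by profiling all members. Unassigned genomes take their profiler label, if any. Then subtract this corrected list and rank the remainder.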